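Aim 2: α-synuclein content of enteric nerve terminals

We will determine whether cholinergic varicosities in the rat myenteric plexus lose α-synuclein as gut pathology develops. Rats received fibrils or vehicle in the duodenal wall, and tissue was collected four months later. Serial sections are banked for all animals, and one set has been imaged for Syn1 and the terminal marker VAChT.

The conventional analysis counts Syn1-positive varicosities, but this could exaggerate depletion because aggregation may bury the antibody's binding site (residues 91–99). We will therefore label adjoining sections with a C-terminal antibody as well.

Our primary outcome, reported for each antibody, will be intensity loss within VAChT-defined varicosities: 100 × (1 − fibril mean / vehicle mean), with rats as replicates. Positive fractions will be secondary because they can depend heavily on antibody and cutoff. We will conclude depletion only if both intensities decline, and will treat unshared loss as possible, unproven masking.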